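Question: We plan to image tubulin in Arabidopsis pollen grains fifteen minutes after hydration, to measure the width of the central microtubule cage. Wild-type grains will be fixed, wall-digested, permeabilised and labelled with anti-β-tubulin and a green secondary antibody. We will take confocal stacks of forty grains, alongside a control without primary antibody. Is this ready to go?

Best answer: Wall autofluorescence is the familiar concern, but your control will show where it lies. Fluorescent tubulin in grains also brings to mind the risk of unassembled label hiding a polymer. Expressed tubulin fusions can look diffuse there, possibly because they incorporate badly or remain largely soluble. Results vary by laboratory, so anyone using one should check it against immunostaining.

That problem requires a tagged protein made by the cell, and your wild-type pollen has none. Its arrays form from native tubulin before any label arrives, and antibodies do reveal them. A LAT52-driven MAP4 microtubule-binding domain is useful for watching living grains, but your fixed measurement needs no reporter, so run it as written.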